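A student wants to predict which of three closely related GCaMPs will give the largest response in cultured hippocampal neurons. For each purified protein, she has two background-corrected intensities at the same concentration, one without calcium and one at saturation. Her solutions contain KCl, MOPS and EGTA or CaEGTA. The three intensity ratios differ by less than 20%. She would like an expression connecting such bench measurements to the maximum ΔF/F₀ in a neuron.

Magnesium is missing from her solutions, so her denominators may not describe sensors in cytosol. Call the measured baseline B and the saturated intensity S. Magnesium binding to calmodulin multiplies B by a factor M. If S is unchanged, the relevant range is R = S/(MB).

For two variants, it follows that R₁/R₂ = [(S₁/B₁)/(S₂/B₂)] × (M₂/M₁). She has measured only the bracket. Since magnesium can brighten the baseline severalfold, and one mutation can shift M greatly, the unmeasured factor can dominate.

At resting calcium c, a fraction θ = cⁿ/(Kdⁿ + cⁿ) is active, where Kd is the apparent dissociation constant and n the Hill coefficient. Thus F₀ = MB(1 − θ) + Sθ, giving maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Correcting for θ alone leaves M unknown.

Before eliminating any variant, she should therefore remeasure R, Kd and n at cytosolic pH with 1 mM free Mg²⁺, allowing for chelation. The model has limited experimental support, so she should verify the predicted order in neurons with ionomycin and electrical stimulation.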